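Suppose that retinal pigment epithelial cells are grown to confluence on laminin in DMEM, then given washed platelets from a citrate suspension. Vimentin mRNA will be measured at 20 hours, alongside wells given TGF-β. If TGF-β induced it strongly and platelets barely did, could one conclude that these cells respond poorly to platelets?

The two stimuli differ in an important respect. One is ready to act, while the other must be triggered, and can be triggered in the wrong place. A ready-made positive control cannot reveal whether such a stimulus was wasted en route.

Here the route runs through 1.8 mM calcium. In carcinoma cultures this can suppress induction, probably by letting platelets activate prematurely. Retinal cells might likewise look less responsive than they are, so the conclusion would hold only for this medium.

Before going further, add 0, 1, 1.5, 2, 2.5 or 3.5 mM EGTA immediately ahead of the platelets. Close spacing matters: on evidence from one carcinoma line, 2 mM strengthens induction and more than 3 mM almost removes it. If calcium is responsible, an intermediate dose should raise the platelet response while leaving buffer-only expression, TGF-β induction and attachment as they were.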